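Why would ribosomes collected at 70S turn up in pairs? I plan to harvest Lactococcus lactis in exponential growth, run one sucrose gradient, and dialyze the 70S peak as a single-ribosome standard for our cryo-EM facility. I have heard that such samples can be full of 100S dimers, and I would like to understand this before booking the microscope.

Such preparations do show abundant dimers in at least one L. lactis strain, but the cause is unsettled. Single ribosomes carrying a dimer of long-form hibernation promoting factor (HPF) might capture partners after the gradient, or an overlapping 100S peak might contribute existing dimers.

Whatever the cause, screen the dialyzed sample. Count a few hundred ribosomes in uncrowded areas, scoring only pairs joined through their 30S subunits, and confirm that contact in 2D averages. If dimers are rare, accept your standard and report the background. If they are common, keep the batch for dimer imaging and try an HPF deletion strain.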